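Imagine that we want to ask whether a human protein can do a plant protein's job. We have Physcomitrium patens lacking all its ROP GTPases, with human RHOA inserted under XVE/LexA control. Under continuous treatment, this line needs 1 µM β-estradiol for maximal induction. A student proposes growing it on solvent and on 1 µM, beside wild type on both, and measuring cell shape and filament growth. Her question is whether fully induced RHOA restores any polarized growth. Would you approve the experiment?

You may remember that estradiol doses need care in this mutant. With inducible ROP2, development can return in stages between 0.02 and 0.9 nM, and a high dose passes over those stages. If we were ranking processes by their need for expression, or attempting graded rescue in an unfamiliar line, we would begin below 1 nM and include a micromolar plate.

But look at what we know. This line needs 1 µM for maximal induction on the schedule she will use, and her question concerns full induction. She has picked the dose that answers it.

So let us go through the work. She dissolves estradiol in DMSO at 1 mM and adds one millilitre per litre of BCDA medium, after autoclaving and cooling. Her control medium receives the same volume of DMSO. She places comparable material from the RHOA line on both media, does the same with wild type, and repeats this with independent cultures.

What does each control do? The uninduced line should show the null phenotype, which gives her a baseline. Wild type on solvent shows normal growth, and wild type on estradiol reveals any effect of the treatment itself.

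She grows the plates side by side and photographs them at the same age. With the labels hidden, she measures cell length and width and counts plants with tip-growing filaments. She also takes tissue for RT-qPCR, to confirm that induction worked in this batch.

If induced cells are reproducibly more polarized than uninduced ones, she reports rescue and describes how close it comes to wild type. If the transcript is induced and the cells remain null, she reports that RHOA does not rescue at maximal induction in this line. Either outcome answers her question, so we approve the experiment at 1 µM.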